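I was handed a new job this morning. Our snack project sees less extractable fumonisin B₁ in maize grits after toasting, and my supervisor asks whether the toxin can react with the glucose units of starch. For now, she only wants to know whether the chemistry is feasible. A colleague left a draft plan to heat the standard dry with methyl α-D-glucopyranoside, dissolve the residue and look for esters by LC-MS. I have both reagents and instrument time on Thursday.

Is there any reason to distrust the stand-in? The case I remember is citrinin. Methyl glucoside can use it up while leaving hardly any identifiable conjugate. For that toxin I would heat real starch, digest it with α-amylase and search for products lacking both water and CO₂, starting at m/z 369.154.

My toxin, though, is fumonisin B₁. It can form esters through its side-chain acid groups, and methyl glucoside is an established model for that reaction. Citrinin's unexplained behavior gives me no grounds to abandon the model or subtract CO₂ from my targets. A digest would only complicate a simple feasibility question.

I will follow the draft. I will heat replicate mixtures alongside each reagent alone, keep an unheated mixture, and calculate the target as fumonisin + methyl glucoside − H₂O, adding a proton for positive electrospray. Candidates must depend on both reagents and on heating, and they must give fumonisin-derived fragments. If they do, I will report that the reaction is feasible, leaving its extent in grits as a separate question.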